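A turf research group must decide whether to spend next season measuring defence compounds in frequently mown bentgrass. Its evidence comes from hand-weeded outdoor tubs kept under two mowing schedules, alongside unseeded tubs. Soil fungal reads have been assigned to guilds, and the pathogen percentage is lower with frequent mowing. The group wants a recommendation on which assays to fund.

The case for any assay depends on whose pathogens declined. Reads enter the guild when their genus typically attacks any plant, and weeded tubs can still support moss. The measured share is therefore P = B + M, where B covers plausible bentgrass pathogens and M covers specialists on other hosts.

Subtracting treatment means gives ΔP = ΔB + ΔM. A decline in one moss parasite can thus lower P while B stays unchanged. Unseeded tubs cannot supply a correction, since turf alters shade and moisture, and a moss parasite may occur only beneath it.

The terms must be separated by identity. Rank taxa by Δpᵢ/ΔP, where pᵢ is a taxon's read share, and verify the leaders' names and known hosts. Then estimate the mowing effect with everything included, without the leading taxon, and without all of M.

Defence assays become worth funding if bentgrass pathogens respond, even if one dominates. If only M responds, these data give no clear reason to buy them. Moss involvement is thinly documented, so check it by sequencing moss and turf separately.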